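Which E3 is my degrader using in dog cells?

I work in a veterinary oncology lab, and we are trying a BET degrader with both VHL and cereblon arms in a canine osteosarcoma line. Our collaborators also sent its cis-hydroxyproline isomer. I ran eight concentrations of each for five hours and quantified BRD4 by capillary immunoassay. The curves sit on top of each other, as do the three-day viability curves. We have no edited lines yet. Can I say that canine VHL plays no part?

No, those curves leave the question open. The isomer may reach a higher concentration inside your cells, and its cereblon arm still works. Better exposure with one ligase can look just like poorer exposure with two. Viability cannot settle it either, because BET inhibition slows growth without any degradation.

Your priority is to test the original degrader with and without each ligase available. For now, pretreat with 20 µM VH298 for VHL or 20 µM pomalidomide for cereblon, alongside vehicle. Show that each blocker stops a corresponding single-ligase degrader in your dog line. When you can, repeat in wild-type cells and matched VHL and CRBN knockouts, using independent clones so that one odd clone cannot inflate the shift.

Next, put both isomers into cells lacking usable VHL. A fair pair will overlay. If the cis isomer wins, that same advantage contaminates your existing comparison.

Then look at exposure with a CRBN tracer assay such as NanoBRET, in live and lysed cells, bracketing five hours. Work out R = IC50(live)/IC50(lysed). Similar lysed IC50s and a lower R for the cis isomer point to more available compound. Support for this effect is thin and comes from engagement assays, so let your own measurements tell you its size and direction.

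For actual shares, collect time courses with the original degrader and fit the fraction remaining to F(t) = 1 − Dmax × (1 − exp(−λt)). Plot the rate constant λ against dose, leave out hook-effect doses, and take the plateau. If the VHL-only and cereblon-only plateaus add up to the unblocked one, each divided by that total approximates its ligase's share. Unchanged rate and potency without VHL would mean that it offers no detectable benefit in this line.

Finally, ask your collaborators for the N-methyl glutarimide and doubly disabled analogs. The former should fail without VHL, the latter should always fail, and your cis isomer should fail without cereblon.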